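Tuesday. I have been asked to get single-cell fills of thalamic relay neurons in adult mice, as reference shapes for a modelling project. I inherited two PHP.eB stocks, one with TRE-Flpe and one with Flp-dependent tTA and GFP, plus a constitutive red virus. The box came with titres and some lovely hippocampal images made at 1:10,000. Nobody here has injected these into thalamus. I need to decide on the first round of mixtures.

My first impulse is to copy 1:10,000, but that number describes how readily hippocampal cells start the Flpe–tTA loop. Copy number, promoter activity and TRE leak could all differ in thalamus. Purkinje cells need something near 1:30, so I could be wrong by hundreds of times and mistake darkness for dead virus.

I have no established thalamic value, so I will try driver:amplifier ratios of 1:10,000, 1:1,000, 1:100 and 1:10 in replicate. For each, I will divide the driver genomes added by the amplifier genomes added, using titre times volume and allowing for predilution.

Every tube gets 3 µl of amplifier, 1 µl of twofold-diluted red marker and 1 µl of suitably diluted driver. Thinning the whole mixture would confuse things, because switching falls nonlinearly with genomes per cell.

Three weeks after injecting 250 nl, I will count green cells among red relay neurons. If red is plentiful and green scarce, I add driver. If red is faint, I question my delivery or serotype. Then I will narrow in on whichever ratio separates arbors just off centre.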